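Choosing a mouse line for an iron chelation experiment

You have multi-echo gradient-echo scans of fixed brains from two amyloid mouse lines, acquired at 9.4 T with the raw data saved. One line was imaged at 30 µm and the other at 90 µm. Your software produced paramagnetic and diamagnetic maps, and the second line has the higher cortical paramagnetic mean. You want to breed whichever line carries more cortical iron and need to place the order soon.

The balance between paramagnetic (PCS) and diamagnetic (DCS) susceptibility depends on voxel size. In fixed amyloid-bearing cortex, going from 30 to 90 µm raises mean PCS from DECOMPOSE-QSM while lowering mean |DCS|. The two do not shrink together through cancellation, so your second line could look richer in iron because of its scan alone. The likely reason is that small, mainly diamagnetic plaques are diluted and their fields poorly sampled.

Hold the order until you have compared the lines at matched resolution.

1. Denoise the complex data and drop noisy late echoes. About 3–15 ms is workable at 9.4 T.
2. Crop the 30 µm k-space to 45, 60 and 90 µm at a fixed field of view. For 90 µm, keep the central third of each axis.
3. Repeat unwrapping, background removal, per-echo inversion and decomposition at each size, keeping kernels fixed in physical units. Process the second line identically. This step is essential, because averaging finished maps misses reconstruction bias.
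4. Check that PCS plus signed DCS approximates the echo-averaged susceptibility map. Agreement does not validate the split.
5. In matched cortical regions without vessels or artifacts, plot net susceptibility, PCS, |DCS| and |DCS|/(|DCS|+PCS) against voxel size. These curves give the size of your bias.
6. Rank the lines using only their 90 µm results.

If the gap disappears, the original ranking gives you no reason to prefer the second line. If it persists, check other protocol differences and seek support from ferritin and amyloid staining, since neither component is chemically specific. Evidence for this bias is limited, and there is no universal correction factor, so base the decision on your own curves.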